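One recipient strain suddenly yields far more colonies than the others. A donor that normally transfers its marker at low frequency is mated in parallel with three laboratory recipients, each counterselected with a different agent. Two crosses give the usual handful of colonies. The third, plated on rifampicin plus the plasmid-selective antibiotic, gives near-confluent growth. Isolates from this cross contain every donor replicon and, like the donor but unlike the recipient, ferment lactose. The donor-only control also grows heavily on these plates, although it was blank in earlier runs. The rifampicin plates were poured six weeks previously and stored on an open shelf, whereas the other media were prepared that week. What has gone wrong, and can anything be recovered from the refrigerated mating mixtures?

The rifampicin has almost certainly decayed, letting the donor grow. It is light-sensitive, and six weeks on an open shelf is ample to spoil it. The donor already resists the other antibiotic, and the lactose phenotype, full replicon set and failed control all identify the growth as donor. These plates say nothing about transfer frequency.

The less likely alternative is that the donor culture has been taken over by a rifampicin-resistant mutant. To distinguish them, streak that culture, the frozen donor stock and the recipient on old and fresh plates, including fresh rifampicin alone to confirm that the recipient grows.

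- If both donor cultures grow only on the old plates, the medium failed, so discard the batch.
- If the mating donor also grows on fresh plates, restart from a sensitive colony of the frozen stock. Rescuing that mixture would require a different counterselection.

Real transconjugants can probably be recovered, particularly if the mixtures have been refrigerated for only a few days.

- Pour fresh plates with the plasmid-selective antibiotic and rifampicin, typically 100 µg/ml, added from fresh stock once the agar has cooled to about 50 °C. Store them dark at 4 °C and use within a week or two.
- Pellet the mixture, resuspend in broth and allow 30 to 60 minutes to recover. Plate diluted, neat and concentrated portions alongside both parental controls.
- Purify colonies on MacConkey with selection and keep the lactose nonfermenters, since spontaneous rifampicin-resistant donors arise at around 10^-8 and can rival rare transconjugants. Confirm the plasmid marker and recipient background by PCR.

If the mixture yields nothing, wash the growth off an original plate and spread it on fresh selective medium, as transconjugants may be buried in it.

Recovered isolates are usable as strains, but storage changes viable counts and recovery permits further growth and mating. For a frequency you can report, repeat all three crosses in parallel on fresh media.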